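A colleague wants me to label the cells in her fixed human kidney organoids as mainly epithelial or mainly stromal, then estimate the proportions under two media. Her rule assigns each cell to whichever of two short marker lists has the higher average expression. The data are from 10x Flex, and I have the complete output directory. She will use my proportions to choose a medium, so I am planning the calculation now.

Above all, I need to see the mean count of every probe behind those markers. Her rule compares different genes directly, yet a gene's probes can differ by a factor of more than a hundred. If the stromal markers each rely on one probe while the epithelial markers have three, borderline cells will drift toward the epithelial label for technical reasons.

I will calculate the means from the raw probe-by-barcode matrix, using genuine cells from both media together and leaving zeros in. A probe stays if its mean reaches 20% of its gene's top probe. I expect about two per gene to remain. Each marker then becomes the per-cell average of its remaining probes, which I normalize before scoring. Averaging over every designed probe would leave the bias intact.

I also need to make sure that the top probes appear in the right populations, and that I have not thrown out one that identifies a rare cell type.

Since nobody has established that filtering gives truer values, I will rerun the labels at 10%, at 30%, and with standard totals. If the preferred medium changes, she needs to hear that.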